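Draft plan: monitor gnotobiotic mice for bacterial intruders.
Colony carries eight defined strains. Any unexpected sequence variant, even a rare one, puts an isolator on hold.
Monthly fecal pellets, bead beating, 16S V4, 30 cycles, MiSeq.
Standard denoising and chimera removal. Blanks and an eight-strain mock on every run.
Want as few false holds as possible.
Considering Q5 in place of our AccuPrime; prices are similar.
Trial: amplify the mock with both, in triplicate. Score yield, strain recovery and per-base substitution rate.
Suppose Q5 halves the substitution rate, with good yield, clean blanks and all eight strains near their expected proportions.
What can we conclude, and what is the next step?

A hold is triggered by an unexpected variant that survives the pipeline, so I need to know how closely substitution rate tracks that event. Denoising is built to fold scattered substitutions back into their parent sequences. Halving them may therefore remove mostly errors that would never have caused a hold, although fewer early-cycle errors could help somewhat.

The two enzymes also differ in more than fidelity. They come with different buffers and cycling conditions, and they may differ in how often they leave incomplete products that prime on another strain's template. With eight related 16S templates and 30 cycles, there is ample opportunity for chimeras. These can recur at the same junctions and look like real sequences to a denoiser. Chimera removal catches many, but those very close to one parent, or carrying an additional error, can escape. A single survivor is enough to stop an isolator.

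Would the proposed scores reveal that? Good yield would not, and clean blanks speak to contamination, since they have no mixed template to recombine. All eight strains could sit near their expected proportions while rare chimeras multiplied. The substitution rate is usually calculated after chimeras have been excluded. So Q5 could win on every score and still produce more false holds. I don't know that it would, only that these scores cannot tell me.

The supposed result supports the conclusion that Q5 makes fewer substitutions and represents this community well. Fortunately, the reads needed to address false holds would already exist. I would put all six libraries through the exact monitoring pipeline at equal, routine depth and count the unexpected variants remaining in each, comparing them with the eight strains' known 16S copies to identify likely chimeras.

If Q5 leaves consistently fewer, I would switch. If it leaves more, I would keep AccuPrime despite the higher substitution rate. If both leave none, or the triplicates cannot separate them, I would also stay put, having no demonstrated benefit. That count is the next step, before any change of enzyme.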